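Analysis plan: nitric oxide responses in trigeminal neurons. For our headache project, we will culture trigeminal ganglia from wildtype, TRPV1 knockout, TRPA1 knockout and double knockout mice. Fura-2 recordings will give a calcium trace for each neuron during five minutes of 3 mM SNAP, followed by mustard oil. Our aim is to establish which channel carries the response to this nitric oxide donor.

A knockout's response reflects both the missing channel and any support it gave its partner. In sensory cultures, TRPV1 deletion can nearly erase TRPA1-mediated SNAP responses that acute TRPV1 blockade largely spares, while strong mustard oil still works. Genotype comparisons alone could therefore credit the wrong channel.

The evidence is thin, laboratories differ, and many TRPV1 knockout neurons still respond to the weak agonists lidocaine and hemin. We will therefore pilot every genotype, recording amplitudes and responder percentages.

1. We will set the threshold at the first minimum after the background peak in the fold-change histogram, and split fast from slow onsets near one minute.
2. Wildtype cells will receive 1 µM BCTC (TRPV1) or 100 µM AP-18 (TRPA1), starting three minutes before SNAP.
3. Our primary comparison will be deletion against blockade. An AP-18-sensitive component that survives effective BCTC but disappears with TRPV1 deletion will suggest impaired TRPA1.
4. We will attempt rescue with ten minutes of 100 µM forskolin plus 50 µM m-3M3FBS, alongside untreated cells. Treated double knockouts should stay at background and still respond to ATP.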